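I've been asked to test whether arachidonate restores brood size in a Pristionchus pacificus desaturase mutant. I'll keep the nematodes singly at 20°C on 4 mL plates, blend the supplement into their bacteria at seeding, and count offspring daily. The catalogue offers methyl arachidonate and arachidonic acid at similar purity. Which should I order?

Either must cross membranes before doing anything, and when entry is limiting, a potent agent looks weak. Transporter biochemists see this when a reagent aimed at a protein's inward face inhibits only partly, despite being in excess, until enough detergent opens the cell. My supplement could likewise stay outside, leaving broods small and persuading me that the deficiency doesn't matter.

That alone doesn't choose a bottle. What does is that in C. elegans fed this way, 50 µM methyl ester reduces dauer arrest where the free acid fails, probably through better permeability. For Pristionchus I can only suspect the same.

I'll order the ester and use 2 µL of 100 mM ethanol stock per plate, giving 50 µM over the agar, with matched ethanol controls. If broods stay small, I'll titrate and measure the lipid in washed worms before believing the result.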